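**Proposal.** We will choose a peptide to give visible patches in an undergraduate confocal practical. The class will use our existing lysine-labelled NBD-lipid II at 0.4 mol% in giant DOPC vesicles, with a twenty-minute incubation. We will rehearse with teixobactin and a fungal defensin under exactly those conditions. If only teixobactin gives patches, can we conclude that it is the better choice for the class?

**Review.** The target carries a label where a partner might bind, and such additions can suppress activity while everything looks normal. A fluorescent tag on the worm protein LIN-28, for instance, weakens it without changing its abundance. Here the lysine dye could hide clustering by a defensin that engages the peptide stem, probably by interfering with it.

That would mislead only if you were inferring what happens to native lipid II. You are asking which peptide makes patches with the very probe that the students will use, so any interference in rehearsal will also occur in class. Your conclusion would hold. Rehearse as proposed, and choose teixobactin if it alone gives patches.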